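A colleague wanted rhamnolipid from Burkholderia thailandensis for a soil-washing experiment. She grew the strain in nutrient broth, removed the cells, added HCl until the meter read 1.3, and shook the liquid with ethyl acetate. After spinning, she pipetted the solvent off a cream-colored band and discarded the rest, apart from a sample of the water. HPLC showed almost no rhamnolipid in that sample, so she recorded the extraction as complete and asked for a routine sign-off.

Rhamnolipid that has left the water has not necessarily arrived in the solvent. The band she discarded was an interphase, probably protein and peptide, and such layers can cost half the product or more. Her measurement cannot support the sign-off.

She should repeat the work at the pH that makes this band smallest. In minimal medium that is about 3, with more interphase forming both at pH 1 and toward neutrality. The figure comes only from Pseudomonas putida, so she should try pH 2, 3, 4 and 5 in triplicate, using NaOH to undo excess acid before solvent goes in. She should also move to minimal medium if possible, because broth peptides may sustain the band despite adjustment.

For each tube, she should shake five volumes of supernatant with one of ethyl acetate (30 minutes, room temperature, about 250 rpm), spin, read both phase volumes and keep the band. Recovery is the solvent's HPLC concentration times its measured volume, divided by the same product for untreated supernatant. The condition with the best recovery and sharpest boundary should supply her soil experiment.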